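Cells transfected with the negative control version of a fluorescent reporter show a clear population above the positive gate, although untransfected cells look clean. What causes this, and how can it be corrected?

Most often the control is slightly leaky, and high plasmid copy number makes that visible. The pattern against a cotransfected marker helps separate the causes:

- Signal mainly in the most highly transfected cells suggests readthrough, alternative initiation or residual splicing. Use five- to tenfold less reporter, or switch to a chromophore mutant.
- A fully bright subset suggests contamination with active plasmid or sample carryover. Retransform, sequence a fresh clone, and run negatives first.
- Signal that also appears with empty vector plus marker indicates spillover or stress autofluorescence. Check compensation and gate on live singlets.

Once the background is minimized, set your gate on the transfected negative control and report median intensity alongside percent positive.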